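As the last gaps close in a sheet of kidney cells, its pull on the gel beneath can drop sharply. Cells given an inhibitor of the signalling enzyme MEK keep a middling pull throughout, for unknown reasons. So the drug seems to weaken cells just before closure and strengthen them afterwards.

Notice that the untreated cells did all the changing. A gap between two groups never tells you which one moved.

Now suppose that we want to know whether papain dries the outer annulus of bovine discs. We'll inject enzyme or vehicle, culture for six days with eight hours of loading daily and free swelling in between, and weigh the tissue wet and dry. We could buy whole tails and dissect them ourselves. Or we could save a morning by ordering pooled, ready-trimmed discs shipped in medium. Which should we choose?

Once again our controls have a history of their own, which could pass for the treatment's doing. Time in medium stands where sheet closure stood, although only the pattern is shared. What we know from discs themselves is that control outer annulus can swell, probably because the surrounding muscle and ligament are gone, while papain-treated annulus stays near its fresh value. Nobody knows why it stays there. We would announce dehydration in tissue that had lost no water.

Laboratories disagree about this swelling, so we have to look for it, and discs that arrive already soaking can't give us a fresh value. Buy the whole tails. Randomize each animal's discs among day 0, vehicle and papain, and wash them all alike. Sample the day 0 discs before any culture, weighing about 50 mg of outer annulus at once and freeze-drying to constant mass. Then compare each cultured group with day 0 to see whether vehicle rose, papain fell, or both.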